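When you type blackleg isolates on canola cotyledons, the lesion score reflects the host's genetic background as well as its resistance (R) gene. Some backgrounds weaken the response so much that avirulent isolates look virulent. Calling every mean above about 6 on the 0–9 scale virulent therefore gives false reports of resistance breakdown.

Weak responses occur for LepR1 and LepR2 in Westar-derived lines, and for Rlm1 in a doubled-haploid Quinta line. An avirulent isolate that scores about 3–4 when the gene is in a Topas background sometimes scores 7 or more on these lines. Rlm3 weakens less in Westar-derived lines, scoring about 4–6. The effect varies by isolate, so one avirulent control that behaves well does not validate a differential line.

The mechanism is unknown, although differences in the R protein's signalling partners are a possible explanation. For the weak LepR1 and LepR2 lines, seed that is not homozygous has not been ruled out. That cannot explain doubled-haploid Quinta.

Use homozygous lines carrying single R genes in a strongly responding background. Topas introgression lines, validated for Rlm1–Rlm4 and LepR1–LepR3, separate isolates more clearly than the weak lines do: expect roughly 2–5 for avirulent isolates and generally above 8 for virulent ones at 14 days. Whatever the gene, check each seed stock with several known avirulent isolates and a virulent one, and don't trust a cultivar's name to tell you its genes.

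A workable layout is eight seedlings per line, with four wound inoculations each and every lesion scored at 10 and 14 days. Early scoring alone is no remedy, because some avirulent isolates already exceed 6 on weak lines at 10 days. Nor does slow lesion growth identify weak resistance, because cultivars such as Jet Neuf also slow virulent isolates.

Many backgrounds respond well, including Scoop for Rlm4 and Columbus for Rlm1, although Columbus also carries Rlm3. Clear results on validated single-gene lines need no second background. Whether the weakening extends to commercial hybrids or adult plants isn't established, so check any unfamiliar line and don't infer field performance from cotyledons.

Report a high score on a weak or unvalidated line as undetermined. Retest the isolate side by side on that line, the matching Topas line and the susceptible parent, Topas DH16516, and score at 14 days. If the parent does not exceed 8, repeat with fresh inoculum. Otherwise, decide from the Topas R gene line: call avirulence if it resists, call virulence if it is fully diseased, and leave intermediate scores unresolved.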